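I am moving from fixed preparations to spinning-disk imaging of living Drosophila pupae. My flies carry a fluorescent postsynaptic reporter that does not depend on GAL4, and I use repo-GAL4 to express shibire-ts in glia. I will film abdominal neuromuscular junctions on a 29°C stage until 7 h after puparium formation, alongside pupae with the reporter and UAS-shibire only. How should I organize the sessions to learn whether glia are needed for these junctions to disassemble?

Reserve places in your very first session for pupae carrying the reporter and repo-GAL4 without shibire. At your temperature and endpoint, that driver can leave half or more of junctions standing, although UAS-only animals dismantle almost normally. Filming does nothing to separate this background from a shibire effect.

1. Make the experimental, driver-only and UAS-only crosses together, using your background strain for the controls and matching reporter dosage. If stage space is scarce, cut other experiments first.

2. Begin checking Gliotactin-GAL4 without shibire as well, so you know whether it offers a cleaner alternative.

3. Keep the cultures at 18°C. In every session, bring white prepupae of all three genotypes to 29°C together and give them equal illumination.

4. Collect frames throughout, then fix animals at 7 h to validate the reporter on muscle 4 of A3. Unbroken Dlg around boutons with no filopodia means postsynaptic arrest. Two or more distinct, connected boutons in HRP mean presynaptic arrest. Analyze these separately.

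5. Subtract the larger control arrest fraction from the experimental fraction, resampling whole pupae for a confidence interval. Do not interpret this as the fraction of the work done by glia.

6. Look at the driver-only result before booking more sessions. High baselines are known from just one laboratory, and yours could be near zero, in which case you can proceed. If it is high, backcross or change the driver, because extra movies cannot widen the gap between that baseline and 100%.

7. Check developmental landmarks for overall slowing, and seek the same answer with an independent driver that causes little arrest alone.

8. If you also label glia, concentrate on 2-5 h, as their processes have largely retracted afterward. Persistence can occur without shibire, so compare it against the driver-only movies. Neither persistence nor arrest shows that glia engulf the junction.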